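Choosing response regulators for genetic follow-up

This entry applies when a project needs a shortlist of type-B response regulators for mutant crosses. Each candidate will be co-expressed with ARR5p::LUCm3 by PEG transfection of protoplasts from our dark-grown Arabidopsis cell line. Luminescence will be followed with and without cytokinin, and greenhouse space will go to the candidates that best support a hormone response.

The shortlist is only as good as the induction measurements behind it, so begin reading on the day of transfection. Plates left until morning are brighter, but the reporter has lost most of its response relative to background, and useful candidates could be discarded.

1. Start in the morning, transfecting at about 25°C. Include reporter alone, which responds weakly, and a known activating type-B regulator as a positive control. Bring all mixtures to the same DNA total with empty vector, since additional plasmid depresses output.
2. Time a 6-hour rest from the last wash. Protect this step above all others. Accept the lower counts, because induction will be clearer.
3. Plate at least four mock and four treatment wells per candidate, drawn from two or more independent transfections. This keeps one unusually good transfection from deciding the ranking.
4. Bring D-luciferin to 200 µM and collect a reading every 5 minutes for an hour. Check that paired wells match, so that existing differences are not credited to hormone.
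5. Add mock or trans-zeatin to 1 µM. Restart the reader straight away to catch the early response, and run it for up to 10 hours.
6. Find each area under the curve (AUC) after treatment. Tabulate AUC(treated)/AUC(mock) as fold induction and AUC(treated) − AUC(mock) as hormone-specific activity. Both are needed because a regulator can double the background as well as increase the response.
7. Compare candidates within a run. The gain in hormone-specific activity ranges from roughly 2- to 30-fold, depending on the run as well as the promoter and regulator.
8. If even the positive control is flat, test native ARR5 induction by qPCR before rejecting anything. This shows whether the cells respond, though it cannot say why a reporter fails.

Give the greenhouse space to candidates whose same-day hormone response exceeds that of reporter alone by more than replicate noise.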